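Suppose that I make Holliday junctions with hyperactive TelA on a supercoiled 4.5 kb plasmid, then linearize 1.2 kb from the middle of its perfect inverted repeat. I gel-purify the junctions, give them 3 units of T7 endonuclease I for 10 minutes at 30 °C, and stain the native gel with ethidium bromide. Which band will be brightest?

Best answer: The familiar calculation assumes that only one of two possible pairs of strands is cut. In a structure that looks the same along all four arms, that selectivity may fail, and every product would lose its partner.

Here the calculation gives 4.5, 6.6 and 2.4 kb. Relying on it, you would look too high on the gel and might take the real products for degradation.

These TelA junctions actually yield mostly single arms with T7 endonuclease I, even in a digest as short as yours. Whether symmetry is responsible remains unsettled, and disrupting it at the centre doesn't consistently change the outcome. Expect 3.3 kb to be the brightest product, with an equimolar but fainter 1.2 kb band and the two-arm products secondary. Confirm the assignment by checking that both arms are missing from undigested junction and from digested unreacted linear plasmid.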